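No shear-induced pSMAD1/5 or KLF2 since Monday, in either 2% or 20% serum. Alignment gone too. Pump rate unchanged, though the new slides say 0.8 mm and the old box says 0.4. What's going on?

Your new slides are almost certainly giving you about a quarter of the shear. Those numbers normally mean channel height, and wall shear falls with the square of height at a fixed flow rate and width. If you were at 12 dyn/cm², you're now near 3, which could explain losing all three readouts regardless of serum.

1. Confirm the height and width on both boxes, and check that the new slides came into use on Monday. Check the surface treatment too, in case that also changed.
2. Go back to 0.4 mm slides if you can. This is the cleanest fix because it keeps everything comparable with your earlier data.
3. To use the 0.8 mm slides, raise the flow about fourfold, taking the exact value from the manufacturer's table. For a 5 mm wide channel, 10 dyn/cm² takes roughly 40 mL/min instead of 11. You may need wider tubing and more reservoir volume, and you should ramp up gradually. The channel also holds twice the volume, so halve the cell concentration when filling it to keep the same seeding density.
4. Measure the delivered flow by timed collection with a slide connected, since the pump may fall short at the higher rate.

To confirm it in one experiment, run the new slides at the old and corrected rates alongside a static control, adding an old slide if any remain. Look at pSMAD1/5 at 45 to 60 minutes, KLF2 mRNA at 4 to 6 hours or alignment at 24 hours. KLF2 alone is enough for a same-day answer.

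If the response doesn't return at a verified shear, try a fresh vial of low-passage cells with your previous medium lot.

Relabel this week's runs with their actual shear, as they may be useful low-shear data.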